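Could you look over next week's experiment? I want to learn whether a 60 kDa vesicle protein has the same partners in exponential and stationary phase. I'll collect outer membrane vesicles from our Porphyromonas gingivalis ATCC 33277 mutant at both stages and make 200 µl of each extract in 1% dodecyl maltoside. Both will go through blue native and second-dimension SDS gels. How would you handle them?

Put one wash between extraction and loading. Otherwise both lanes will smear, and you could miss the partners at either stage, however abundant they are. Washing gives a far clearer separation.

Top up each cold extract to 2 ml with native sample buffer containing 0.5% dodecyl maltoside. Spin each down to 200 µl on a 100 kDa ultrafilter, chilled, at approximately 3,000 × g. Look for your protein in the filtrates and reassay the retained material. Then add Coomassie, load equal protein promptly, and compare partners between the two washed samples.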